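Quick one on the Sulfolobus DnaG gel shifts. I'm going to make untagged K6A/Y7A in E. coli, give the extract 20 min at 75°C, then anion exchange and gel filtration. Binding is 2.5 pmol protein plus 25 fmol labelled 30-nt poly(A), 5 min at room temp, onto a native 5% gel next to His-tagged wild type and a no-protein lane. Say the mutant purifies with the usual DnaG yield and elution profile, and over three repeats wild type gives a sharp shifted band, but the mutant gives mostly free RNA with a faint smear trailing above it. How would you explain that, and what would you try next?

I'd start with where the smear sits. Label above the free RNA suggests complexes that formed and then came apart during the run, whereas nuclease damage would put it below.

Could the substitutions simply have misfolded the protein? A badly folded mutant should mostly precipitate at 75°C, give a poor yield or elute abnormally on gel filtration. Yours behaves normally on all three counts, so general structural damage is unlikely. I can't exclude a local change near the N-terminus, but losing a lysine's charge and a tyrosine's stacking surface is a simpler explanation.

I also wonder about comparing untagged mutant with His-tagged wild type. The tag would have to supply much of the complex's stability to explain this difference. Histidines are mostly uncharged at the usual gel pH of around 8, so I'd expect only a small contribution.

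My reading is that K6A/Y7A weakens poly(A) binding, probably through faster dissociation, with some binding retained. That implicates one or both residues, although the gel doesn't prove direct contact and may understate binding in solution. Next I'd titrate the mutant against identically purified, untagged wild type. Assuming a 10–20 μL reaction, you're now at roughly 125–250 nM, so I'd span about 10 nM to several micromolar. I'd expect the mutant to need more protein, perhaps without ever giving a sharp band. Fluorescence anisotropy would then give affinities without dissociation in the gel, and the single mutants would show which residue matters more.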